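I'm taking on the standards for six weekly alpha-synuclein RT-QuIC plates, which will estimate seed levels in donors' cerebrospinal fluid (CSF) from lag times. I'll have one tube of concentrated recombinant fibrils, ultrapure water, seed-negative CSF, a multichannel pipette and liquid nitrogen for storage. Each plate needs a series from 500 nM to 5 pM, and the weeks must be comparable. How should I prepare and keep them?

Something has to be stored, and what it must preserve is a rate. Where growth starts from the ends of particles, anything that divides them can raise that rate with no change in nominal concentration. So the stage at which I store matters.

The convenient choice would be six frozen sets in water. But these fibrils can seed markedly faster after just one such freeze, possibly from breakage, and the most dilute gain most. My curves might agree beautifully while all making the donors read low. Refreezing a single set would add drift, as five cycles shorten lags more than one. In CSF, five cycles have no evident effect, although that says nothing about weeks of storage.

I'll therefore split the concentrate into single-use aliquots, thaw one per plate, and dilute it that day in one pool of negative CSF. Any water series will also be fresh. Laboratories disagree on whether CSF promotes or suppresses seeding, so beforehand I'll test one dose in several donors' negative CSF next to water. The slowest donor will guide my run length, and I'll quote the spread to show how approximate comparisons between donors are.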